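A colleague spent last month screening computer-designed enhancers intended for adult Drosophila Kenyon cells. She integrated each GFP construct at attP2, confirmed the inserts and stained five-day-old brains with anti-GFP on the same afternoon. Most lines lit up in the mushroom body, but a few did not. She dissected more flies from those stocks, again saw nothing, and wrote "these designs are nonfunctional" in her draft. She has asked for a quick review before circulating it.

The draft goes beyond the evidence, because nothing yet shows that the dark stocks have normal Kenyon cells. If those neurons were lost or took on another identity, a functional design could give the same images. Using attP2, confirming inserts and staining beside bright lines cannot exclude this. The additional dissections only repeated the ambiguous measurement.

The essential repair is to label the cells independently. She should stain about ten five-day-old brains per line, including a bright line, with mouse anti-Dachshund and rabbit anti-GFP, followed by spectrally distinct secondaries. Dachshund is also found in other neurons, so she must locate the Kenyon cell bodies around the calyx and collect stacks through the entire cluster. Each brain gets a score in both channels, with normal cluster size and intensity taken from the controls.

Lines with GFP in Dachshund-positive Kenyon cells are active. Where the clusters look normal but lack GFP, she can write, "Dachshund-positive Kenyon cells showed no detectable GFP at five days." Where neither signal appears, the line is inconclusive, and she should write, "Both signals were undetectable in this region, so Kenyon cells may be missing and activity could not be judged." Each statement needs its brain count.

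For any doubly blank cluster, she should look for Dachshund in the rest of that brain and restain if there is none. If other neurons stained well, useful next checks are a second Kenyon cell marker, DAPI, the shape of the mushroom body lobes and a separate transformant. There could be a harmful phenotype, although marker loss would not establish cell death or its cause. How often this happens is poorly known, so she needs to check her own stocks.

Her summary should list all three outcomes and divide active lines by every line tested, including inconclusive ones. Until then, the draft can say only that GFP was undetected and the cells' presence was not assessed.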